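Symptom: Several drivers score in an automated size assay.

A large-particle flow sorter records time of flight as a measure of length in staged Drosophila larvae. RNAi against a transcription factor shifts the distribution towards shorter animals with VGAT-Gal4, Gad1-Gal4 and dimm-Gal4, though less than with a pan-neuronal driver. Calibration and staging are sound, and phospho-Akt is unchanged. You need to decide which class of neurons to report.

Most people would first add tsh-Gal80, see the shift persist and propose peptidergic GABA neurons in the brain. However, tsh-Gal80 leaves knockdown running in the brain's insulin-producing cells (IPCs). Both dimm-Gal4 and the common VGAT-Gal4 include these growth regulators, whereas Gad1-Gal4 does not. The two supposedly GABAergic patterns also differ from each other and only partly coincide with GABA. Similar shifts may thus have separate sources. Unchanged phospho-Akt settles nothing, because IPCs apparently have insulin-independent effects on size.

Begin by crossing all three drivers to a reporter. Stain for GABA and Ilp2, covering the stage at which the length distributions start to part.

Next, run Ilp2-Gal4 knockdowns through the sorter with the other genotypes, keeping the sexes in separate batches. Short larvae point towards IPCs, with the caveat that this driver is faintly active in the nerve cord.

Then perform the key test. Add Ilp2-LexA and LexAop-Gal80 to both the VGAT-Gal4 and dimm-Gal4 knockdowns, and measure each shift from matched controls with and without this block. A shift that vanishes implicates IPCs, one that shrinks suggests several sites, and one that stays points to other neurons.

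Before interpreting a leftover tail of short animals, dissect some and look for restored protein or lost reporter in IPCs. Around one larva in five may be incompletely protected.

Where Ilp2-Gal4 and Gad1-Gal4 each shift length partway, combine them. A stronger shift nearing the pan-neuronal value favours additive roles.

Report a requirement in "Gad1-Gal4-expressing cells" until an intersection checked by GABA staining identifies the responsible subset. Functional support for the IPC explanation comes from just one gene, and blocking IPCs within these broad drivers is not yet established, so rely on your own verified crosses. Check knock-in lines afresh.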